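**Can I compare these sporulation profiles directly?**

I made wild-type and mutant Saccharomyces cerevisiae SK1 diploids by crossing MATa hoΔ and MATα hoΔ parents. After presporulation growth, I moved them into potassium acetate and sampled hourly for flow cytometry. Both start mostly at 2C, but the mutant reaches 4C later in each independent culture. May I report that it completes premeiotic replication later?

**Best answer:** Yes. Mating-type mixtures confound such profiles in fission yeast diploids made from ordinary h⁺ and h⁻ strains by ade6 complementation. There, probably because mat1 still switches, some cells express just one type or mate. Your budding yeast parents both lack HO, the endonuclease that initiates switching, so your diploids are already stably MATa/MATα and need no rebuilding.

Gate single cells as usual, plot the 4C fraction against time, and report the delay with its variation between cultures. Score nuclear divisions and spores alongside it to confirm that you are following meiosis.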